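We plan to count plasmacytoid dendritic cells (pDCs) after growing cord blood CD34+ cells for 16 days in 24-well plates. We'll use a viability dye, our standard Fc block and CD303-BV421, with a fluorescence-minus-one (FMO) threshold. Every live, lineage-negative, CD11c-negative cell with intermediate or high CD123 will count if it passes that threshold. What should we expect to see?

Sticky dead cells are the usual worry in long cultures, but your viability dye takes care of them. I am more interested in your baseline, which lacks the entire reagent. Against such a baseline, anything that similar material would do looks like specific activity. In fly larvae, locally expressed Dachsous protein seems to reorient distant cells, compared with larvae that lack it. Yet similar shifts appear, for unknown reasons, when its partner is missing and it cannot signal.

Your FMO likewise makes all bound antibody look like recognition. You may well see two positive populations, although most of the CD123-intermediate one may lack CD303. Counting both would inflate your frequency by roughly (high + intermediate)/high, potentially severalfold.

The intermediate cells probably capture antibody through the Fc receptor CD64, and a conventional block can leave the staining untouched. Human IgG plus a commercial Fc blocker removes nearly all of it and spares the CD123-high signal. Split a sample among no block, your usual block, IgG, TruStain FcX, and the last two together. Begin with 2.5 µL of each blocker in 50 µL for 15 minutes at room temperature, then stain without washing. Choose the condition that best quiets the intermediate cells while preserving the high ones, and count the CD123-high cells that retain CD303.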